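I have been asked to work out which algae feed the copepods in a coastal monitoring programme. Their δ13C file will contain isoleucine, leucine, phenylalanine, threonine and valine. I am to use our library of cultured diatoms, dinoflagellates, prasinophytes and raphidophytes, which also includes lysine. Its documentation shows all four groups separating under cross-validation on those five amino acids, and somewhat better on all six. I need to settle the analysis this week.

Anyone's first move would be to keep the shared five and classify, and I only need to consider whether this is one of the occasions when that fails. It fails when the omitted amino acid is needed to hold two sources apart. With this library, leaving out isoleucine makes diatoms and prasinophytes overlap, and I would still get a label for every copepod.

But I will have isoleucine. My gap is lysine, and all four groups separate on exactly the panel I am getting. Lysine would sharpen the separation, but I do not need it to answer the question.

I will start from uncentred values and remove lysine from the cultures. For every culture and copepod sample, I will calculate (Ile + Leu + Phe + Thr + Val)/5 and subtract it from each of the five values. Then I will fit linear discriminant analysis to those cultures and apply it to the copepods. The pairwise cross-validated errors I quote will come from this five-amino-acid fit. I am going ahead with the shared panel and ordering no extra measurements.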